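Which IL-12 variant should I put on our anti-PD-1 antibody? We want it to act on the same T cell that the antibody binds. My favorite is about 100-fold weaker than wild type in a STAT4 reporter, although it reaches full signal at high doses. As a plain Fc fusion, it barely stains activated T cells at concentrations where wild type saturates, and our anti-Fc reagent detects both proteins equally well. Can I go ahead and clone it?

Yes, go ahead. Choosing by potency can fail when a weak mutant still binds cells carrying both receptor chains, even if it binds one isolated chain poorly. Such a mutant is probably already tethered, leaving the antibody little to add. Your staining shows that this variant has lost cell binding, and your reporter shows that it can still signal, so it is the right kind of candidate. Build the anti-PD-1 fusion and the usual irrelevant-antibody control, titrate both on PD-1-positive and PD-1-negative reporters, and report rescue as control EC50 divided by targeted EC50.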